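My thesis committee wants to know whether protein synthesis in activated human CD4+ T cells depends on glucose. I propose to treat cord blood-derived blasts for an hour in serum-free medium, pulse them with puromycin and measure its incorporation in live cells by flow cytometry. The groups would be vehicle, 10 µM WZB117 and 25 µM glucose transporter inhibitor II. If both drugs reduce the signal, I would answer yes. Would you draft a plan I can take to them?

Agreement between these drugs would not settle it, because both lower respiration in short, serum-free assays of activated human CD4+ T cells. WZB117 does so even at 1 µM, although it takes 100 µM to eliminate glycolysis. Inhibitor II eliminates glycolysis at your 25 µM, but depresses respiration from 12.5 µM upward. Both could thus slow translation through reduced respiration. The picture is not the same in every lab, so propose the following check on your blasts.

First, prepare flux medium with glutamine at 1 mM and without serum, bicarbonate or glucose. Establish the cells' initial oxygen consumption rate (OCR) and extracellular acidification rate (ECAR).

Second, give each compound its own series of wells at 1, 5, 12.5, 25, 50 and 100 µM, alongside vehicle wells. Collect 24 minutes of readings after injection.

Third, deliver glucose to a final 1 g/L and record the ECAR response. Then deliver 2-deoxyglucose to a final 4.5 g/L to establish that this response is glycolytic.

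Fourth, judge every dose against simultaneous vehicle readings:

- OCR before glucose must be unchanged. Give this the greatest weight, as there is no glucose import to block yet. An increase also fails, and inhibitor II causes one at 1 µM.
- OCR after glucose must be equal or higher. Glucose normally damps respiration, so selectively keeping it out would leave a higher trace.
- Most of the ECAR response must be gone. A full response means you are not testing glycolysis.
- Viability must be preserved.

Fifth, recheck any passing dose in your labelling medium with the full hour of exposure. Tell the committee that passing does not rule out other drug targets, and that neither compound may pass.

Use a passing dose for the puromycin assay if you find one. Where OCR fails, do not answer yes on the strength of the drugs. Commit to an independent test, with glucose removal and replacement as the first thing to try.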